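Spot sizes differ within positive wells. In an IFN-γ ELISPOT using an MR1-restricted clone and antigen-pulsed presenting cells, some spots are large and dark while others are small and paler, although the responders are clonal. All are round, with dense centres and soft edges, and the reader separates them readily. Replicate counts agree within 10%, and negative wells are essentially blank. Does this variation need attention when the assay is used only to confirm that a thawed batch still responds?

No, this is normal, and your thawed batch is responding. Even clonal cells differ in when they meet a presenting cell and how much IFN-γ they secrete, so spot size and intensity vary. Round spots with dense centres and soft edges, close replicates and blank negatives are what a good assay looks like.

Keep the reader settings the same between batches, record spots per cell plated for comparison with the next thaw, and go ahead and use the cells.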